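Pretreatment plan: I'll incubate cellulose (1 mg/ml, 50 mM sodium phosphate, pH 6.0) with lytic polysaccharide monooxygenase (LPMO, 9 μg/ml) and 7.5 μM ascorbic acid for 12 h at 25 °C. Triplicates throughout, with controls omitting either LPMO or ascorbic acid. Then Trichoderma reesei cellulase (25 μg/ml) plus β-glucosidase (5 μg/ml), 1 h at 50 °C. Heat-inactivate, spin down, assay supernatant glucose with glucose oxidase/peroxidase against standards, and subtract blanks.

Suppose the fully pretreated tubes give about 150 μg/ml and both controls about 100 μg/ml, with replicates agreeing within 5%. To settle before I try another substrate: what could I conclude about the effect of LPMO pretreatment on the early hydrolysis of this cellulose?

Let's follow a cellulose chain. Ascorbate reduces the LPMO's copper, and the enzyme nicks the chain at the fibril surface. The reductant probably runs out during the 12 hours, but the nicks remain when we warm the tube. Cellulases then work from these new entry points, and β-glucosidase converts their products to glucose.

Could we miss much by measuring only glucose? Added β-glucosidase should keep cellobiose and soluble oligomers low, and any backlog would tend to understate the benefit. Oxidised sugars escape detection, but 7.5 μM ascorbate supports roughly that concentration of cuts, accounting for only a few μg/ml. Our difference is 50 μg/ml, about 280 μM glucose, so neither hidden oxidised products nor sugar released directly by LPMO changes the picture much. Leftover ascorbate could suppress the peroxidase colour, but even the whole dose is tiny beside 550–830 μM glucose.

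We can conclude that pretreatment raised first-hour glucose release by about 50%, requiring both LPMO and reductant, consistent with oxidative nicking making this cellulose more digestible. Allowing for water added in hydrolysis, conversion to glucose rose from about 9% to 13.5%. That establishes an early benefit under these conditions, without fixing the final yield, and we can move on to the next substrate.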